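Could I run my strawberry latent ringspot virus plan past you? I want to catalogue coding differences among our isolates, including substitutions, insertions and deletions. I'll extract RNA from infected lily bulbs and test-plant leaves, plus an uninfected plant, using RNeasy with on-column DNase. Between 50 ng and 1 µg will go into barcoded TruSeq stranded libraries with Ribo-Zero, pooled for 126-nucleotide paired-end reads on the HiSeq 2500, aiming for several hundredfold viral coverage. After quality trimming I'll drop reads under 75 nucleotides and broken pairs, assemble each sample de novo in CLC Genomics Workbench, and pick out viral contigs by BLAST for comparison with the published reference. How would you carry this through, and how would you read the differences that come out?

I'd orient the RNA1 and RNA2 contigs, confirm the uninfected control lacks them, then translate the polyproteins and align them with the reference. Could the assembler skip sequence and fake a large deletion, say in the movement protein? That would generally need repeats or thin coverage, and with paired 126-nucleotide reads at several hundredfold depth across a compact genome, it's unlikely. Mapping reads back to call each consensus also shows whether they run continuously across a junction. So I'd go ahead and read well-covered differences as real isolate variation, listing substitutions as synonymous or amino-acid-changing, and insertions and deletions by protein, position, length and effect on reading frame.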